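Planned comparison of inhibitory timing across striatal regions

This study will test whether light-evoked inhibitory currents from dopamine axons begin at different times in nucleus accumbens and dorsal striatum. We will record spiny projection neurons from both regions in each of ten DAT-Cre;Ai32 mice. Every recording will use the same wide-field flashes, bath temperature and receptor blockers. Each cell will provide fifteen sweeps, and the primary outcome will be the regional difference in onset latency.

Latencies will be compared directly between regions. A technical offset arises when these currents are compared across expression routes, since onset is later with Ai32 than with viral channelrhodopsin. Here every animal expresses the opsin from Ai32, and stimulation and recording conditions match, so that offset does not enter the regional contrast.

We will measure the time between flash onset and current onset on each sweep with a fixed detection rule. The mean across sweeps will be the cell's latency, and the standard deviation will be its jitter. Sweeps without a response will be counted as failures and omitted from timing calculations.

Cell latencies will be averaged by region within each mouse. We will then subtract the dorsal value from the accumbens value for each animal and report the mean paired difference with its 95% confidence interval. Jitter will receive the same analysis as a separate outcome.

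No viral cohort or route adjustment is needed. All ten mice will enter one paired analysis, and we will report the result as the regional latency difference in Ai32 mice.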